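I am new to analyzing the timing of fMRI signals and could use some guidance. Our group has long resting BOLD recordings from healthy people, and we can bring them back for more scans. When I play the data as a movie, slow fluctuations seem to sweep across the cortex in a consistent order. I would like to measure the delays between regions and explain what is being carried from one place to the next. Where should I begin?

Begin by allowing that very little may be carried. Regions that respond at different speeds to one simultaneous event, such as a blood pressure change, will look like a wave. Arterial arrival differs by roughly half a second, but local hemodynamic responses differ by seconds, so they probably account for most of your sweep. Not every lab finds this, and direct support comes mainly from visual cortex, so test it yourself.

First, build the resting map. Band-pass the data at 0.01–0.1 Hz and interpolate to steps of about 0.2 seconds. With the gray matter mean as reference, a voxel's lag is the τ within about ±6 seconds that maximizes corr[voxel(t+τ), reference(t)].

Second, discard voxels whose peak correlation falls below about 0.3. Confirm that threshold with a null adjusted for autocorrelation and scan length, because spurious peaks can create convincing paths.

Third, and most importantly, bring people back for synchronous stimulation. Alternate 6 seconds of a wide-field reversing checkerboard with 24 seconds of rest, and compute lags against the mean of the activated region. Neural latencies there differ by less than a tenth of a second, so much larger lags point to the vasculature.

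Fourth, apply spatial and then temporal independent component analysis to your long recordings. Compute lags within each network against its own time course. Very small networks may be uninformative.

Fifth, center the maps and correlate each with the resting global map where they overlap. Test the Fisher-transformed correlations across people. Expect partial agreement, weaker for single networks, and avoid inflating composites by aligning their offsets to the global map.

If the order recurs, report the lags as "most likely reflecting regional differences in hemodynamic response timing." Before claiming neural propagation, correct for that timing, which the global lag map approximates. Removing the global signal is not enough, because the networks carry similar delays. Transport still matters in veins and sinuses, and arterial disease can prolong both arrival and response.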